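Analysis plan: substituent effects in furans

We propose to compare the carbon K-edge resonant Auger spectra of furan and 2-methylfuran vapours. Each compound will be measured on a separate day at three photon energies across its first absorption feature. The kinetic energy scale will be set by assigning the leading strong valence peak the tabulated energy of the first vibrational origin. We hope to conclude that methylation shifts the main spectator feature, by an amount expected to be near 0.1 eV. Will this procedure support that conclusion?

It will do so only if the reference peak is verified for each compound on resonance. In gas-phase pyrrole at the carbon edge, the origin that dominates the first band in direct photoionisation can become unidentifiable, while the second band changes much less. Neither behaviour can be assumed for these furans, but the risk needs checking. Choosing a vibrationally excited peak in one compound would raise all its kinetic energies by that vibrational energy, enough to create or conceal the shift we seek.

The procedure will therefore be as follows.

1. On each day, we will record the valence bands several eV below the resonance and at all three resonant energies, holding the slits and pass energy fixed.

2. We will overlay each compound's spectra on a binding energy axis derived from the calibrated photon energies. This is the decisive check, and peaks will not be aligned, since that would hide their movement. An origin that disappears only on resonance indicates a real change of shape. One that is also absent below it points to limited resolution or signal.

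3. Wherever the origin remains resolved and securely assigned, we will keep it, even if another peak is taller.

4. Where it is lost, we will first try the prominent peak of whichever band changes least in that compound. It must stay measurable and hold its position across the overlay to well within 0.1 eV.

5. We will give the accepted feature its binding energy in the direct spectrum, BE_ref, measure its kinetic energy, KE_ref, and shift the kinetic energy axis by adding Δ = (hν − BE_ref) − KE_ref.

6. If no band qualifies, we will obtain the correction from a calibrant gas or from off-resonance spectra with identical analyser settings.

7. Each compound's error budget will include any movement of its reference, the precision of BE_ref and the photon energy uncertainty.

We will report a methylation shift only if the difference clearly exceeds the combined uncertainty of the two measurements.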